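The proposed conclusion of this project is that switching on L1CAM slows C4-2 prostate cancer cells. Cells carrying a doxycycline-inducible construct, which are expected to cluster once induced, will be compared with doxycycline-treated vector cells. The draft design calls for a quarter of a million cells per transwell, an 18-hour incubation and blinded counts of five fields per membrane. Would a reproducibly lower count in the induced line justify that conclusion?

The draft design would show only that fewer induced cells leave a crowded population. C4-2 cells overexpressing L1CAM migrate far less than controls when seeded densely and left overnight, yet more than controls when seeded sparsely and counted sooner. Blinding and replication cannot expose this, so the design will be amended to include both conditions.

First, both lines will be piloted at 2 × 10⁴ cells per insert to find an early time with countable migration. That time will be fixed before the main experiment.

Second, every repeat will pair this sparse, short protocol with a dense protocol of 2 × 10⁵ cells for 16 hours. Both will use 24-well inserts with 8 µm pores, and each will have its own treated vector controls. Density and time will be lowered together before either is varied alone.

Third, the mean induced count will be divided by the mean control count within each protocol and repeat. The protocols will never be pooled, because opposite effects could cancel.

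Fourth, if the ratios disagree, both densities will be run for one common time, and the upper surfaces will be photographed before swabbing. A persisting shift will show that density matters. Extra clumps in dense induced wells would fit the likely explanation that cells hold one another back, without excluding an attractant building up above the membrane. If the ratios instead match, early and late times will be compared at one density.

Fifth, single-cell tracking will precede any statement about the speed of individual cells, since an early, sparse count may partly measure attachment.

The conclusion will follow a fixed rule. If the protocols agree, we will report their shared direction. If they disagree, we will give both equal prominence and conclude that the effect of L1CAM on migration depends on assay conditions.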